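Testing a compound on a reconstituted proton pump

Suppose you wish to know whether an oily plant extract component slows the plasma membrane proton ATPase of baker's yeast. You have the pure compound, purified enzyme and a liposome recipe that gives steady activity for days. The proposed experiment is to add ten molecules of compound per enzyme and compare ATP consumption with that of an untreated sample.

A membrane can support an enzyme perfectly well while concealing its response to an inhibitor. The transporter MsbA illustrates this. Its ATPase activity falls with a tenfold excess of G907 in POPE/POPG, but a substantial fall in DMPC/DMPA takes about 300-fold. G907 reaches its pocket from the membrane, so poorer penetration of the second bilayer may be responsible. How widely the effect applies is unknown, and one negative result in one recipe cannot tell you whether it applies to your pump.

Prepare two sets of liposomes, one from your recipe and one modelled on the yeast plasma membrane, with the same amount of lipid per protein. Treat portions of each with solvent alone or with 10, 100 or 300 molecules of compound per enzyme. Keep preincubation time and temperature uniform, and plot activity as a percentage of each set's solvent control.

When both plots are flat, examine the compound and the assay. When both drop early, keep your recipe. When the yeast-like set drops at a far lower dose, use it for the inhibitor work.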